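Seeing identical structures of an ion channel with and without malate, a hasty reader would decide that malate does nothing. But when both samples contain the stabiliser cholesteryl hemisuccinate, that additive gathers in the surrounding detergent and probably takes malate's binding sites. Both structures then show plugged pores.

Any supporting ingredient, if concentrated enough, may silence a response through chemistry for which it was never chosen.

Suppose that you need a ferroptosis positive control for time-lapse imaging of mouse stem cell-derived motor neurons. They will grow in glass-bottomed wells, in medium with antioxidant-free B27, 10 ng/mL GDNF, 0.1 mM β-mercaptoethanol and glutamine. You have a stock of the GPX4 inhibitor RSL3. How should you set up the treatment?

RSL3 is the stimulus, as malate was, and β-mercaptoethanol (BME) is the additive that may silence it. Although RSL3 acts downstream of the cysteine supply that BME supports, the thiol can prevent killing even with antioxidant-free B27, probably by neutralising radicals. Your control could fail, and sensitive neurons pass for resistant. Experience varies among labs, so check in your own cultures.

1. Divide one differentiation between media with and without BME, replacing the old medium completely.
2. Include vehicle wells for each, and confirm that removal is tolerated.
3. Dilute RSL3 in each medium, twofold from 2 µM to below 1 nM, and treat for 24 hours.
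4. Choose a lethal dose from the BME-free curve, confirm rescue by 1 µM ferrostatin-1, and image in that medium.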